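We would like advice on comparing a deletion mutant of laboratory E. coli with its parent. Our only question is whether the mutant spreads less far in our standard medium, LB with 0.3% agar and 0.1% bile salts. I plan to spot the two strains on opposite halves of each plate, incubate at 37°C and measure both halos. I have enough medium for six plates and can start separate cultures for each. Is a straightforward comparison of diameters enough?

Yes, it is. Bile complicates halo measurements when plates containing it are compared with plates lacking it, because it can soften the agar and widen halos. That design calls for a firmness check and, if needed, an attempt to match the gels. Your two strains share each plate, so they meet the same gel, the same surface and the same dose. A difference in firmness between media cannot explain a gap between them, and you have nothing to reformulate.

1. Pour all six plates from one batch, using equal volumes, and let them set on a level bench for the same time.
2. Start six independent cultures of each strain. Grow them to mid-log phase and adjust them to the same optical density, so that neither gets a head start.
3. Spot equal volumes of one parent culture and one mutant culture on each plate. Keep the spots equally far from the rim and well apart, and alternate which strain goes on which side.
4. Let the drops absorb, then incubate the plates lid up at 37°C. Read them all after the same interval, before the halos meet each other or the wall.
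5. Measure each halo along two perpendicular lines and average the readings, preferably without knowing which strain is which.
6. Subtract the parent's diameter from the mutant's on each plate. Report the mean of the six differences with its 95% confidence interval, which is the mean ± 2.57 × s/√6, where s is their standard deviation. Pairing accounts for variation shared by both strains on a plate.

As with any swim assay, growth curves would help if you later ask why the strains differ. For your present question, use the medium as it stands, and conclude that the mutant spreads less in it if the whole interval lies below zero.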